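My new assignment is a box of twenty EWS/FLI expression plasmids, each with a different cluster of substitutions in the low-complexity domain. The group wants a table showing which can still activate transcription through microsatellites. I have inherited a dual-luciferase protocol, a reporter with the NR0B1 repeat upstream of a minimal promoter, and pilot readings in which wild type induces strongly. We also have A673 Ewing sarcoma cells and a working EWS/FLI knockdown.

The pilot tells me that the reporter works for wild type, but it cannot tell me what a negative mutant means. A mutant can be almost silent on the bare repeat and still equal wild type on the native promoter, with its endogenous activity lying in between. Neighboring factors might compensate for a weakened domain, although that is unproven. The evidence is slim, so I will have to see whether any of mine behave this way.

First, I will put about 1.6 kb of native NR0B1 promoter, including the repeat and transcription start site, into a promoterless firefly vector. The isolated reporter must carry the same repeat allele. I will also make repeat-free copies of both.

Next, all twenty mutants go onto both designs from the start. This matters most, because following up only the bare-repeat hits would discard the mutants I am concerned about. I will include wild type, empty vector and an EWS-domain deletion, and check for comparable protein levels by blotting.

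For each reporter, F will be firefly/Renilla divided by that ratio with empty vector. I will tabulate (F_mutant − 1)/(F_wild-type − 1) in separate columns, without averaging them. The scatter among deletion replicates will set the inactive range.

A mutant that works on both is active, one that works on only one is context-dependent, and one that fails on both is inactive in these assays. I will attribute induction to the microsatellite only where deleting it lowers induction.

Finally, since the native reporter can flatter a mutant, I will deplete EWS/FLI in A673 cells and rescue with representatives of every class, negatives included. RNA sequencing will show how many targets recover, how far and in which direction. My benchmark is wild-type rescue, which will itself be incomplete. Transformation will need its own colony assay.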